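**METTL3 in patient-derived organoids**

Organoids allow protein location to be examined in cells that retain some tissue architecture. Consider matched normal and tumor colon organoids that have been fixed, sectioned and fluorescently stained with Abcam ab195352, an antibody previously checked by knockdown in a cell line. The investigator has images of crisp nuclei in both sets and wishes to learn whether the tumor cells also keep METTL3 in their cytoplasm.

These sections cannot settle the question. Cytoplasmic METTL3 largely escapes ab195352 in immunofluorescence, however well the antibody performs in knockdown tests or on blots. Stain adjacent sections with Proteintech 15073-1-AP and measure each compartment above background. The evidence for this choice comes from one laboratory and may not transfer to every preparation, so establish cytoplasmic sensitivity in the organoids themselves. Compare staining with blots of clean fractions and, where practical, with tag staining of identically processed organoids expressing tagged METTL3. Only after those checks does an unstained cytoplasm become informative.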